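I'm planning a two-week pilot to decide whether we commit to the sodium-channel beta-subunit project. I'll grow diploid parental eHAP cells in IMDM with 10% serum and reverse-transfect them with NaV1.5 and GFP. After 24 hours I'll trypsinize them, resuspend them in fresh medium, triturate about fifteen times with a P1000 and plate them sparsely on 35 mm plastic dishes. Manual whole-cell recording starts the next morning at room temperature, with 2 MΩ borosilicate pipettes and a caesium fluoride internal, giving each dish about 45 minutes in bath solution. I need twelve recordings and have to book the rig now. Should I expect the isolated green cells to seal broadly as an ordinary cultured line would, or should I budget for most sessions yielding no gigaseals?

Gigaseal formation depends mainly on a clean, healthy membrane meeting a clean pipette, so a forecast of mostly failed sessions would need something in this preparation that compromises one of them.

The cell line is the first candidate. eHAP cells derive from a leukaemia line and are fairly small, but they grow adherently, and diploid cells are generally larger than their haploid counterparts. A 2 MΩ pipette is a normal choice for sodium currents. It may make the smallest cells harder to hold, but that is a matter of technique and does not imply a membrane that resists sealing.

Handling comes next. Trypsin and fifteen passes through a P1000 could stress freshly transfected cells, but this is routine dissociation, and an overnight recovery follows. Badly damaged cells will mostly fail to reattach. Transfection reagent can leave membranes fragile, yet replating in fresh medium removes most of what remains, and serum is largely washed away when the dish goes into bath solution. Sparse plating could slow growth over several days, but should matter little for one night.

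The recording conditions raise no special concern either. Plastic is a perfectly usable substrate, 45 minutes at room temperature is an ordinary working time, and fluoride internals generally help seals form and last. Large NaV1.5 currents can cause voltage errors and disqualify some recordings, but that happens after break-in and has no bearing on whether the cells seal.

None of these supports planning for widespread failure. The isolated green cells should seal broadly like an ordinary cultured line, with the usual losses at break-in and quality control. That forecast is fairly confident, although it is inferred from the preparation and the exact success rate is unknown. Assuming a typical two to four usable recordings per day for a practised operator, twelve would take three to six rig days, so book about six days across the two weeks and run the pilot as planned.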